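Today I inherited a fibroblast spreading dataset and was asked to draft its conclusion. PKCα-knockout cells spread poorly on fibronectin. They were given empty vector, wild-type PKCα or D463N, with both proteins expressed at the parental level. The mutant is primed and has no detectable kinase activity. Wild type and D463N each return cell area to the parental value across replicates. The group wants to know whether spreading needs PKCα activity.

There is only one inactive mutant here, so I should ask whether that limits the answer. It would if the mutant had failed to rescue. D463N can be primed yet lack non-catalytic functions, and its ATP affinity is down more than 1,000-fold, whereas the equally inactive D463H behaves more like wild type. A failure would call for both alleles and nucleotide titrations. Reports on that contrast vary among labs, so it would need checking in these fibroblasts.

But D463N restored spreading. Whatever else it may have lost, it kept what this process needs, and it did the job without catalysis. It also matches wild type at parental expression, so nothing points to overexpression or an exaggerated effect bypassing the normal route.

I can take the ordinary reading without further constructs. I will plot cell area by independent replicate, give confidence intervals for the differences between groups, and write that PKCα catalytic activity is dispensable for spreading on fibronectin in these cells.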